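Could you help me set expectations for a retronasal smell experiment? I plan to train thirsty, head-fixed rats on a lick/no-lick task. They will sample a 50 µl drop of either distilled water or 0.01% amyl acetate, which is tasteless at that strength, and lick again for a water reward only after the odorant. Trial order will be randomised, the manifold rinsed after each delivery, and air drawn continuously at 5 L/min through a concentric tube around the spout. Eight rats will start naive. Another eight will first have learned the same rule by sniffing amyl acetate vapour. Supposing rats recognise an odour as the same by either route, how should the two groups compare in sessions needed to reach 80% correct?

From the rat's position, each trial begins with a small drop arriving at a spout under continuous suction. It licks, the liquid warms in its mouth, and exhaled air carries amyl acetate up behind the palate to the olfactory epithelium.

Vapour might also reach the nostrils, letting pretrained rats simply continue their old task. That would require a detectable plume on most trials. The drop is small, dilute and quickly consumed, however, and 5 L/min is many times a rat's resting ventilation, so air near the spout and mouth should move into the tube. Leakage is unlikely to dominate, and presenting drops just beyond tongue reach could confirm that.

Pretrained rats also already know the restraint and the rule for withholding licks. This could save sessions by itself, adding to any benefit from recognising the odour.

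The pretrained group should therefore reach 80% in clearly fewer sessions, as a rough estimate one or two against several for naive rats, perhaps after a brief dip while adjusting to sampling by mouth. Attributing that advantage specifically to odour recognition would require a comparison with rats pretrained on a different odour.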